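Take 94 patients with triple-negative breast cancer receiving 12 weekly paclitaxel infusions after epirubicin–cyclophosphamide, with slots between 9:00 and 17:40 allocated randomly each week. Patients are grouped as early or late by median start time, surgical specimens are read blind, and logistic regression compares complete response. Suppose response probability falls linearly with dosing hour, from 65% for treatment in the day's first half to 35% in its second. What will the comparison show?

Because slots are redrawn weekly, nearly everyone receives a mixture of early and late doses. The two halves of the day are centred about 4.3 hours apart, so response falls by roughly seven percentage points per hour. Evenly distributed slots have a standard deviation of 2.5 hours, but a patient's average over 12 has one of only 0.7 hours. Splitting by median time therefore produces groups whose average dosing times differ by about an hour. If doses contribute equally, expect roughly 53% versus 46% response, with a 95% margin of about 20 points on the difference. The comparison will probably show no significant association, despite the real 30-point effect of consistently early treatment.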